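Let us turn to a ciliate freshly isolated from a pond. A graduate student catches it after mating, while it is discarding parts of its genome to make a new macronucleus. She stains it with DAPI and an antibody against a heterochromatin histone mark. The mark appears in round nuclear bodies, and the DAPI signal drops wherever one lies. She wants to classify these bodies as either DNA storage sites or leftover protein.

What catches a ciliate biologist's eye is that these dim bodies carry a heterochromatin mark during DNA elimination. In Tetrahymena, the comparable Pdd1p bodies also look nearly empty with DAPI. Yet an anti-DNA antibody stains them intensely, and hybridization finds germline-limited DNA inside. They probably concentrate the very material they seem to lack.

Does her species behave likewise? We cannot assume so. The Tetrahymena evidence is qualitative, and some dark compartments, such as nucleoli, really have little DNA. She needs an independent kind of label, and a second dye won't settle matters while the reason for the weak staining remains unknown.

She should apply a sequence-independent antibody to double-stranded DNA, define the bodies by the histone mark, and compare them with nucleoplasm after subtracting background. The signal must vanish after DNase, persist after RNase, and be absent when she omits that antibody. If she knows an eliminated repeat, she should also locate it by fluorescence in situ hybridization. Antibody-bright bodies would favor concentrated DNA. Bodies dim with both labels, despite good antibody penetration, would support depletion.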